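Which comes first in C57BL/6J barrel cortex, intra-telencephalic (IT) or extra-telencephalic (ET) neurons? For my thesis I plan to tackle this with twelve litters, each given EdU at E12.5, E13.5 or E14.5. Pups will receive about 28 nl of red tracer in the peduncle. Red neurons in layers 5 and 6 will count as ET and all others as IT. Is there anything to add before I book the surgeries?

Change the "all others" rule. A small peduncle injection misses essentially every E12.5-born neuron, so you would call that cohort IT without evidence, possibly making IT seem to start first. At P5, fill the callosum with green tracer opposite your red injection, then count on the red side at P10. This is a workable IT label, though not proven more accurate than exclusion, and it misses the E12.5 cells too. For each color and layer, divide each date's traced EdU-positive count per section by the total across dates. Compare those curves and leave colorless neurons unclassified.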